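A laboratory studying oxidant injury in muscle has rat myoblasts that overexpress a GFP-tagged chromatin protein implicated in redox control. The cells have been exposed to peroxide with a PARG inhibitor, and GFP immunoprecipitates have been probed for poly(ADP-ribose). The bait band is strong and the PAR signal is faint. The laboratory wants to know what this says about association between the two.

Below saturation, the signal is roughly proportional to three factors:

PAR recovered ∝ bait recovered × binding strength × PAR available.

A faint signal implies weak binding only if the last factor is adequate. Yet the cells making the bait also make the PAR, so raising one can lower the other. Excess CHD6 does this strongly in human cells. A PARG inhibitor acts only on breakdown and cannot compensate when little is synthesized.

Whether the rat protein behaves this way has to be measured first. Treat fusion and GFP-only cells for one hour with 5 µM PARG inhibitor, with and without 1 mM peroxide, and compare total PAR. Preserved induction makes co-immunoprecipitation reasonable. Collapsed induction means the last factor must be fixed from outside:

1. Express the fusion, GFP alone and the known binder GFP-CHD4 separately in HEK293 cells. Omit peroxide, since the cells no longer need to generate PAR.
2. Lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT, containing protease, PARP and PARG inhibitors. Sonicate briefly and spin out debris.
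3. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes at 4°C. Prepare matching free-biotin beads and, if available, beads carrying another known ligand of the candidate.
4. Block with 80 µM free biotin for 15 minutes, then wash twice.
5. Combine 2 mg of extract with 5 µL of packed beads and rotate for two hours at 4°C.
6. Wash up to five times with lysis buffer and elute in hot SDS sample buffer.
7. Blot every input and eluate for GFP.

An associating candidate appears on PAR beads and not biotin beads, while GFP appears on neither. If CHD4 fails too, a negative says nothing. Extracts contain possible bridging partners, so direct binding requires purified protein. Finally, test relevance by laser micro-irradiation, where PAR-dependent recruitment should vanish with PARP inhibition and linger with PARG inhibition.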